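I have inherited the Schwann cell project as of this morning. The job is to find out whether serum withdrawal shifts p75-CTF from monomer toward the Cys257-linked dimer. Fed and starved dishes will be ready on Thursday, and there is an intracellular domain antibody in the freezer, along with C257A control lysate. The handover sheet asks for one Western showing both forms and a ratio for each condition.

My instinct is to protect the disulfide by skipping reductant. But this fragment can then smear and yield little monomer, perhaps from aggregation, so I could mistake lost monomer for increased dimerization. I will lyse cold with protease inhibitors and 10 mM iodoacetamide, though blocking thiols may not prevent that.

What I need is sample buffer at 1% β-mercaptoethanol final. The transmembrane link should survive while the smear clears. Our everyday 5% mix could break it, as could DTT.

Since that number is just one laboratory's experience, I will first try 0%, 1% and 5% on one lysate, with spacer lanes. I want crisp monomer around 25–30 kDa with dimer still near 50 kDa. A lost dimer means I use less, and a stubborn smear means slightly more. I will trust the upper band only if full reduction removes it and the C257A lysate lacks it.

Fed and starved samples will share one heat block and one timer. My write-up will give the actual percentage and present the ratios as comparative only.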